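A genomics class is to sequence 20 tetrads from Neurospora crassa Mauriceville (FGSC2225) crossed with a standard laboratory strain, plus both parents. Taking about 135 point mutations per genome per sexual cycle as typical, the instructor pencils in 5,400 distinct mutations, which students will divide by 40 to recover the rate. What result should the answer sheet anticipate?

Anticipate roughly half that total. The reason follows from how an ascus acquires its mutations.

1. Two haploid genomes enter the sexual cycle. Before their nuclei fuse, repeat-induced point mutation (RIP) alters cytosines in duplicated sequence. This supplies most new point mutations in a proficient genome.

2. Each genome makes its own contribution. With L mutations per cycle in the laboratory genome and M in Mauriceville, n independent asci yield about n(L + M).

3. The pencilled figure assumes that L and M are both near 135. Mauriceville's native genome, however, gains only about five, even when its partner performs RIP well.

4. If the laboratory parent is an average proficient strain, the expected total is 20 × (135 + 5), or about 2,800. Proficient strains differ widely, so this is a rough forecast.

5. Dividing by 40 gives about 70. That is around half the laboratory parent's rate and many times Mauriceville's. Students would still see abundant RIP in the progeny, nearly all of it from one parent.

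6. Recovering the proficient rate therefore requires splitting the total. Students should count each new mutation once per ascus and use nearby inherited variants to identify its parental genome.

7. They should then establish activity for each parent by finding clustered C-to-T or G-to-A changes in its duplicated sequence. Only well-covered regions are informative, because poor mapping can hide mutations. A smaller total alone does not justify exclusion, whereas almost no such changes across the 20 asci does.

8. Each parent passed through 20 asci, so each parent's count is divided by 20. The forecast becomes about 2,700/20 = 135 for the laboratory strain and 100/20 = 5 for Mauriceville.

Write the answer sheet with two separate rates, and use the laboratory parent's unhalved figure for comparison with the typical value.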